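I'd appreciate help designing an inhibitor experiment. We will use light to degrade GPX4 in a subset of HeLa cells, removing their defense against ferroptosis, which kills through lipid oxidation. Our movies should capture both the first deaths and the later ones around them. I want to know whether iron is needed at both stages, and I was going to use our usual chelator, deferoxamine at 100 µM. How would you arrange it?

The two stages respond differently to that treatment. In HeLa cells with this trigger, deferoxamine at your dose holds back the later deaths but leaves the first ones untouched. Both are blocked by 100 µM 2,2′-bipyridyl, a chelator that crosses membranes, so your design could miss a real iron requirement.

Experience is mixed from lab to lab, so see how your own cultures respond. Set up vehicle, deferoxamine and bipyridyl wells together, all at 0.1% DMSO solvent, and duplicate them without light. Try dosing 30–60 minutes ahead and leave the drugs in. Photograph the construct's fluorescence first, as it vanishes on degradation. Then plot percent death over time for expressing and nonexpressing cells separately, and compare curve areas.

Should deferoxamine protect your expressing cells, stay with it. Should only bipyridyl do so, make sure it hasn't stopped GPX4 degradation. It captures other metals as well, so also look for protection by 3–5 µM ferrostatin-1, a lipid antioxidant. Once both checks pass, use bipyridyl for your iron test.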